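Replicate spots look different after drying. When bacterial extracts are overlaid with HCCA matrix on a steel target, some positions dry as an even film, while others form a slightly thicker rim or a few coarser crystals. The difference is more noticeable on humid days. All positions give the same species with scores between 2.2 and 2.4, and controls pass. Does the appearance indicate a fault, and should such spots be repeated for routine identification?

No, the appearance does not indicate a fault, and these spots do not need repeating. The same species at scores of 2.2 to 2.4, with passing controls, is a sound result that can be reported as usual.

HCCA crystallises differently according to how quickly the solvent evaporates. Humid air slows drying and favours coarser crystals, while a rim forms as liquid carries material to the edge of the drop. The instrument sums many laser shots from across each position, so modest unevenness rarely affects identification.

If you would like more uniform spots, a few habits help:

1. Let the extract dry completely, then promptly add a consistent volume of matrix, usually 1 µL.
2. Keep the matrix tube capped between uses, because evaporation concentrates it, and replace it if crystals will not redissolve.
3. Dry the target flat at room temperature, away from draughts, and allow a few extra minutes on humid days before loading it.

Repeat a spot only when it gives no peaks, falls below your acceptance threshold, conflicts with its replicate or has run into a neighbouring position. Should scores start to drift down across a whole target, try fresh matrix and a freshly cleaned plate first. Otherwise, a line in the procedure saying that rims and coarser crystals are acceptable will save colleagues unnecessary repeats.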